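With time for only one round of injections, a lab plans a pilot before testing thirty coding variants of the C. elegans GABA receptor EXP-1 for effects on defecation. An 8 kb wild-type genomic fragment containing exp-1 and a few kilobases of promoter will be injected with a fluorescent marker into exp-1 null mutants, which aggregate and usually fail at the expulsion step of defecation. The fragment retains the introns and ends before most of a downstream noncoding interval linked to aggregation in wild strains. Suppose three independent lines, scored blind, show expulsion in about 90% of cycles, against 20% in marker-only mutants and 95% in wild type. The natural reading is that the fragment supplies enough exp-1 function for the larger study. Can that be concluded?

Expulsion rises from 20% to 90% against a wild-type 95%, so the fragment closes about 93% of the gap. I first need to know whether anything other than exp-1 function could do that. The marker-only mutants account for the marker and injection, blind scoring deals with observer bias, and three independent lines make a lucky array or background mutation implausible. Mosaic loss of an array would weaken rescue, so it cannot explain the improvement.

The missing downstream interval could hold regulatory sequence, and the rescued worms might still aggregate. But the thirty variants will be tested for defecation, and that is the phenotype the pilot measures directly. If the interval were indispensable for expulsion in this construct, I would not see 90%. Could persistent aggregation distort the scoring? It might alter feeding and cycle timing, but the readout is expulsions per observed cycle, and the marker-only animals share the same background. I see no reason to extend the fragment.

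Dosage needs more thought. Injected DNA normally forms multicopy arrays, so extra copies could compensate for weak expression, and could later compensate for a mildly impaired receptor. I therefore cannot claim that one copy would suffice, or that any variant that rescues is entirely normal. That limits what an array rescue assay can say, but the pilot only has to show that this fragment, delivered this way, gives a working baseline against which loss of function can be seen. It does so in three lines, with a window of about 70 percentage points. Since the variants are coding changes, all can be built into the same fragment, with the same promoter and introns.

None of these concerns overturns the natural reading. I conclude that the fragment supplies enough exp-1 function for the defecation study, and I would go ahead with the thirty variants as planned.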